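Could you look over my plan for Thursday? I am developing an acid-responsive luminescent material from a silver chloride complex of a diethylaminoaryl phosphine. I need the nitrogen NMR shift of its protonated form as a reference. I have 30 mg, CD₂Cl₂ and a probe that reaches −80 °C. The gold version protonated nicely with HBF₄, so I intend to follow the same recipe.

The change from gold to silver is what matters here. Silver leaves phosphorus much more easily, and insoluble AgCl makes its departure favorable. Triflic acid can cause this even at dry ice temperatures, leaving phosphonium salt. I would expect the same of HBF₄, though that is an inference.

Use HCl, whose anion seems to retain the metal as a dichloroargentate paired internally with your ammonium group. Take baseline spectra on 10 mg at −70 °C. With the tube in a dry ice bath, introduce one equivalent of the 4 M dioxane solution, then keep it cold on the way to the magnet.

Look for a phosphorus doublet that survives proton decoupling. If you see only a mound, try −60 °C, then −50 °C, and treat that as your ceiling. Next, read your nitrogen shift from the ¹H–¹⁵N HSQC peak near 10 ppm in the proton dimension.

Label the reference as the probable dichloride zwitterion. The precedent is just one ligand, assigned through calculation, so watch for decomposition at each temperature.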